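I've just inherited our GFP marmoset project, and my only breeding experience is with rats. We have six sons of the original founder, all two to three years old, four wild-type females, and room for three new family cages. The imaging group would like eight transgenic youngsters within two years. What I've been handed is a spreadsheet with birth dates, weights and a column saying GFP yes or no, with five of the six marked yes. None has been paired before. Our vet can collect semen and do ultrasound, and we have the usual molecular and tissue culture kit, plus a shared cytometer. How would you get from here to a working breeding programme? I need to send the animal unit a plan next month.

I'd pair the best three males naturally, but first verify that GFP column by PCR on sperm and fibroblasts. Marmoset littermates share blood stem cells, so a male positive in blood or untreated skin may simply carry his twin's cells. Even his sperm may fluoresce without carrying the transgene (how often is unknown), so don't rank males by sperm cytometry.

1. This month, establish what was tested and check your breeding approvals. Run GFP qPCR on washed sperm from all six with positive and negative controls, assess semen quality, and have the females scanned and their relatedness checked.
2. Over two months, culture skin fibroblasts, then freeze, thaw and reculture for at least five days to deplete blood cells. Use these for PCR, copy number and cytometry, since insertions can segregate or be silenced. Ask the imaging group which tissues must fluoresce, and at what age.
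3. By month three, pair the best males positive in both PCRs with unrelated females, after a week or two of mesh contact. Retest weak or conflicting results on purified sperm first. Keep the fourth female in reserve with a companion.
4. Scan monthly, and review pairs that haven't conceived within six months. Gestation is about 144 days. Leave fathers in, as they carry the infants, and plan supplementary feeding for triplets.
5. Genotype infants from hair roots, confirming carriage and expression with fibroblasts prepared as above.

Two or three litters per pair, each with two survivors, gives 12 to 18 young. With one insertion per confirmed sire, expect six to nine carriers if all pairs breed, so present eight as a target that could take 30 months. Request overflow housing now for the growing families, and schedule a review at month twelve to consider a fourth pair.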